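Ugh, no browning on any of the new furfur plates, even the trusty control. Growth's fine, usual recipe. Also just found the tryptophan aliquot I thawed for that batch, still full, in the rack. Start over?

Yes, pour a fresh batch, but keep your strains and recipe. That full aliquot almost certainly means the tryptophan never went in. It would explain the pale control too, since furfur can grow on other nitrogen in the medium or carried over with the inoculum without browning.

Use fresh tryptophan if the aliquot has been sitting warm or in the light. Add it filter-sterilised once the agar has cooled to about 50 °C, at your usual concentration (about 3 g/L is common). Inoculate heavily from a fresh culture, include the control, and incubate at 30 to 32 °C in the dark. If you have a plate left from a batch that worked, streak the control on that too.

If the current plates hold anything precious, subculture it, then try a rescue by letting sterile tryptophan stock soak in beside the growth. Browning over the next week or so would confirm the cause, but don't score those plates, because the dose and timing will be off.

Should the control stay pale on the new batch, check that no extra peptone or ammonium got in, as competing nitrogen suppresses pigment. If it fails on a known good plate as well, revive it from the freezer. Next time, stand the aliquot beside the bottle in view and tick the label once it's in.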